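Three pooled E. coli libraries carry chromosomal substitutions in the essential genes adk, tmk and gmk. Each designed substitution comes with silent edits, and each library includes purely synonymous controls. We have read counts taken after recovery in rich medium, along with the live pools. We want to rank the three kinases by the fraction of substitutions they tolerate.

Consider what produces a read. A cell contributes DNA whether or not it can keep dividing, and a newly edited cell may coast on enzyme made earlier.

Let T be a gene's true tolerated fraction, c its editing coverage, and R(g) the share of its defective variants still detectable after g further generations. If viable variants are retained, the detected fraction is approximately

D(g) = c[T + (1 − T)R(g)].

The excess, c(1 − T)R(g), differs between genes because R falls at gene-specific rates. A few percentage points can reorder similar genes, and no general correction is established. However, D flattens as R approaches zero, so we should compare genes where all have flattened.

1. Estimate c from the fraction of synonymous controls detected after recovery.
2. Expand each pool overnight and sample generation zero.
3. Split it into three cultures, keeping OD600 at or below 0.5. Transfer about 1,000 edited cells per variant, allowing for unedited cells.
4. Sample at 5, 10 and 15 generations, summing log2(final OD/starting OD) over passages.
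5. At comparable depth per variant, plot the fraction of edits with fewer than about ten reads. Count only reads carrying both the substitution and its silent edits.
6. Choose one endpoint where every curve has levelled off. Evidence for 15 generations is narrow, so extend if any curve still rises.
7. Divide substitutions present there by substitutions designed, and report the drop since recovery.

The derivation assumed that viable variants stay, but slow growers can also disappear. For variants with at least five starting reads, regress log frequency on generations with inverse Poisson variance weights, and subtract the modal slope. Flag strongly negative survivors as impaired or still disappearing. Finally, check that catalytic substitutions are depleted and independent libraries agree, and rebuild surprising survivors individually.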